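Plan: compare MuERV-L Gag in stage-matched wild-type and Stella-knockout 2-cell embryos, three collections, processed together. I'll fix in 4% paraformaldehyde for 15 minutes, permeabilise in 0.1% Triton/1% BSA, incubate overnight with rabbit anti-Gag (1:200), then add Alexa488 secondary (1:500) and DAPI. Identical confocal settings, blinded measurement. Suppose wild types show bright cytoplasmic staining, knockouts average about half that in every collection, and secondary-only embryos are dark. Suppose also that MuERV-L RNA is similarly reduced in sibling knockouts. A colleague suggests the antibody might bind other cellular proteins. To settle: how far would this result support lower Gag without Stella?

Let's split the fluorescence into Gag signal and anything else the antibody binds. Dark secondary-only embryos exclude appreciable autofluorescence and secondary sticking, but they don't test the primary, so our colleague's question is fair.

What would cross-reaction have to do? If it adds the same background to both genotypes, it shrinks the apparent difference, and the true Gag reduction is greater than half. To create the result, the other protein would have to supply at least half the wild-type signal and also fall sharply without Stella in every collection. That is possible, but we expect abundant cytoplasmic Gag at the 2-cell stage, and MuERV-L RNA falls similarly by a measurement that doesn't involve the antibody. An unrelated protein mimicking all that is unlikely. We might also worry about timing, since MuERV-L expression changes quickly, but stage matching and agreement across three collections make that a weak explanation.

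So we have good support for lower Gag in Stella-knockout 2-cell embryos, consistent with reduced MuERV-L transcript levels. We should report roughly half the Gag immunofluorescence, without claiming an exact protein ratio or direct regulation by Stella.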